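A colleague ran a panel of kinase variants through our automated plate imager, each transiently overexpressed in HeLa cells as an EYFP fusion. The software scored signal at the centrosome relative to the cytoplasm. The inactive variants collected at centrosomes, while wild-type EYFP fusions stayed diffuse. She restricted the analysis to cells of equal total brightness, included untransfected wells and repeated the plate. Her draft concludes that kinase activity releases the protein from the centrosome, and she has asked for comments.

Repeat the wild-type and mutant comparison with an unrelated monomeric tag, such as mCherry, before claiming a release mechanism. Keep the promoter, linker, fusion position and expression level alike, and check that the retagged wild type is active. EYFP associates weakly with itself and might trap only those variants that become locally crowded. Equal cell brightness does not equalize centrosomal concentration, and every variant on both plates carried EYFP. Pursue the mechanism if the difference holds under both tags. Otherwise, treat it as a likely artifact and check by staining untagged protein.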